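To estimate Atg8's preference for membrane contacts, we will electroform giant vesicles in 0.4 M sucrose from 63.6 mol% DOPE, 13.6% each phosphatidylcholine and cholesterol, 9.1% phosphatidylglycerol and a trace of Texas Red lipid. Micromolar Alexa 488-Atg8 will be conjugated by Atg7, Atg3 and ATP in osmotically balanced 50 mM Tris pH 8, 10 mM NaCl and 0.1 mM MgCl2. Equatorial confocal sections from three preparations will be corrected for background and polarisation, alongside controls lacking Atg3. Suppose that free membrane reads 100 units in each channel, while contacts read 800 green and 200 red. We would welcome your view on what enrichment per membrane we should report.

A contact between two vesicles contains two bilayers that confocal imaging cannot resolve, so the green signal must be normalised to the amount of membrane present. Texas Red provides that measure.

With this much DOPE, it is reasonable to ask whether the contacts have hemifused into a single shared bilayer, which would change the membrane count. The readings answer that. A hemifusion diaphragm should give about 100 red units and would tend to exclude lipid-anchored Atg8. These contacts give 200, as expected for two intact apposed bilayers, and they concentrate the protein. Hemifusion therefore does not account for the measured zones.

The green/red ratio is 800/200 = 4 at contacts and 100/100 = 1 on free membrane. Equivalently, each contacting bilayer carries 400 green units, against 100 elsewhere. Background and polarisation are already corrected, and the reactions lacking Atg3 test dependence on conjugation. Calculate the ratio for each contact and summarise it across the three preparations.

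You should report a fourfold enrichment of Atg8 per membrane at contacts.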